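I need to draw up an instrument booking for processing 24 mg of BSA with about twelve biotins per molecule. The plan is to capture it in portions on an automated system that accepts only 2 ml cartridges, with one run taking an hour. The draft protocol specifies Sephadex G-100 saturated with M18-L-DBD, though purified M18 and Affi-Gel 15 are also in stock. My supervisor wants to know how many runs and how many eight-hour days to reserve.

The cartridge is fixed at 2 ml, which means that capacity per millilitre sets the whole timetable. I have to settle the resin before I count hours.

The draft's oriented fusion looks efficient, but Sephadex accepts only about 5 nmol of its tetramers per ml. Capacity in mg/ml is ligand density in nmol/ml × targets per ligand × target mass in kDa ÷ 1,000. For the fusion, that is 5 × 1.5 × 66 ÷ 1,000, or about 0.5 mg/ml. M18 amine-coupled to Affi-Gel 15 holds about 1 mg/ml of this albumin. Provided all the M18 couples, it has three times the tetramers, each binding about two-thirds as much. Random orientation or altered lysines could account for that lower efficiency, though neither is demonstrated and my schedule doesn't depend on it.

Those capacities are ceilings, so I'll budget for three quarters of each. A fusion cartridge then takes 0.75 mg per run, requiring 32 runs, or four days. An agarose cartridge takes 1.5 mg, requiring 16 runs, or two days. Had I credited the fusion with the agarose's capacity, I would have sent about a third of each load into the flow-through.

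Here is my order of work.

1. I'll couple M18 to Affi-Gel 15 at 1 mg per ml of gel in amine-free buffer, then block and wash, making enough for test beds and spare cartridges.
2. I'll overload a small bed and a ligand-free control at the instrument's contact time.
3. I'll subtract flow-through and wash protein from input, correct for the control and scale to 2 ml.
4. I'll measure the eluate, since we need the albumin back.
5. I'll divide 24 mg by three quarters of the measured cartridge capacity and round up for the final run count.

I'm changing the protocol to amine-coupled M18 and reserving two days for 16 runs.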